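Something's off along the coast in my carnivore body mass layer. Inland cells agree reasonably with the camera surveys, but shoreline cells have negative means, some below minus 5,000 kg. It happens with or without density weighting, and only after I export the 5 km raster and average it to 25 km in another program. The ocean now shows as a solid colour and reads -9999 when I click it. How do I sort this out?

Your second program is treating -9999, the NoData marker for the ocean, as a real mass and averaging it into the coastal cells. Go back to the 5 km raster, as the 25 km values are already contaminated.

- Declare -9999 as NoData. In QGIS, use Raster, Conversion, Translate and assign that NoData value, or run gdal_translate -a_nodata -9999 in.tif fixed.tif. Just making the ocean transparent may only change the display.
- Load the new file in the second program and recalculate its statistics. The ocean should read as NoData and the minimum should no longer be negative.
- Aggregate by a factor of 5 using the mean, with missing values ignored so that partly coastal cells survive. Don't replace the ocean with zero, which would drag the means down less visibly.

If the program still ignores the flag, aggregate with QGIS Warp, using Average resampling, source NoData of -9999 and a resolution of 25,000 m.

Check one shoreline cell by hand against the mean of its land pixels. It's also worth counting the valid pixels in each block, so you can flag means that rest on only one or two of the 25.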